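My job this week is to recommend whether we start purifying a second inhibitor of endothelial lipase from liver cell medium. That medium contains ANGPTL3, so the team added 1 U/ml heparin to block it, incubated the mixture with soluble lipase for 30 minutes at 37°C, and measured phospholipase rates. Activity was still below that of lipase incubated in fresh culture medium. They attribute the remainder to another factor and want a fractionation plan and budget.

Before pricing columns, I need to know whether anything remains to be explained. Heparin can shield the lipase from ANGPTL3 and still make it decay faster. With half-lives of roughly 15 minutes with heparin and 25 without, the expected activity ratio at 30 minutes is 0.5^(30/15) / 0.5^(30/25), or about 0.6. We could therefore see a 40% deficit with no second factor at all, and correcting for initial activity wouldn't remove it.

I'll request lipase in fresh medium and in liver cell medium, each with and without heparin, all from one enzyme batch with equal harvest carryover. We'll sample at 0, 5, 10, 20, 30 and 60 minutes. That also tests the destabilization in our hands, which matters because the evidence for it is slim.

The decision rests on 1 − (rate in liver cell medium with heparin / rate in fresh medium with heparin), at equal times. If that stays near zero, I'll advise against purification. If a reproducible deficit survives, and the same heparin fully blocks a comparable amount of purified ANGPTL3, I'll draft the budget.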